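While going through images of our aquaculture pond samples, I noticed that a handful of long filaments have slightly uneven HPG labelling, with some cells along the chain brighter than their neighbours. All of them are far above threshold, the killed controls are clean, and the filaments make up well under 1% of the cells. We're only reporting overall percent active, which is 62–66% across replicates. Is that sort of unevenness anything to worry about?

No, that's normal. Cells along a filament differ in growth rate and division stage, so they take up different amounts of HPG, and a chain drifting in and out of focus adds to the effect.

It won't affect your result either. Percent active only depends on whether each cell clears the threshold, and these all do comfortably. At well under 1% of the cells, the filaments couldn't shift the total by even a percentage point, which is less than the spread among your replicates.

With clean killed controls and replicates agreeing at 62 to 66%, I'd go ahead and report it. Just count filaments the same way in every sample, and say in the methods whether you scored them as individual cells or as single objects.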